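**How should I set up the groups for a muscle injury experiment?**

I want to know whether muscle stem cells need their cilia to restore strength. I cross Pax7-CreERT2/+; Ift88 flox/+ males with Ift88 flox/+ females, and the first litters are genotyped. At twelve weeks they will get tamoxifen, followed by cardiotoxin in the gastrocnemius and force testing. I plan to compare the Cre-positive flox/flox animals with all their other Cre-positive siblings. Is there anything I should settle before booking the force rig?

**Best answer**

Take the Cre-positive flox/+ mice out of your control group. Tamoxifen deletes one of their Ift88 copies, which in adult muscle stem cells can reduce both ciliation and regeneration. They are a partial-loss group and will pull your control mean toward the knockouts.

If they form a fraction p of controls and have a fraction h of the knockout deficit, you measure the true difference multiplied by (1 − ph). Your cross gives p = 2/3. Supposing h is 0.5, you lose a third of the effect and need about 2.25 times as many mice per group. Even having three times as many controls fails to compensate once h exceeds roughly 0.3.

I would proceed this way:

1. Compare Cre-positive flox/flox mice with Cre-positive +/+ littermates, and give both tamoxifen. Omit the heterozygotes or analyze them separately.
2. Estimate group size as n ≈ 16(SD/difference)² for 80% power at 5% significance. Take the between-group difference from a pilot, since injured controls may also remain below baseline.
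3. Breed about 8n pups, because each required genotype makes up one eighth of the offspring.
4. Record tetanic force before injury and on days 7 and 14, dividing by each animal's own baseline.
5. Stain isolated, uninjured myofibers for PAX7 to find stem cells, FOP to mark the ciliary base and detyrosinated tubulin to mark the shaft. Require a shaft, since FOP persists without a cilium.
6. Score cilia as absent, shorter than 1 µm or longer on about 20 fibers from each of at least four mice per genotype, and compare percentages per mouse.

Evidence on the size of the heterozygote deficit is thin. You can estimate it in your colony as h = (control − heterozygote)/(control − knockout), but a nonsignificant difference among a few mice is no reason to merge the groups.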